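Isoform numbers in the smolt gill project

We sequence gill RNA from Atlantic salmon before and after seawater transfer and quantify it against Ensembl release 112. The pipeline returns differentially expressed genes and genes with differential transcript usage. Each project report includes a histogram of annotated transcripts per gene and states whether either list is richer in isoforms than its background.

A quick comparison of means may understate the difference, because this annotation stops at ten transcripts per gene and isoform-rich lists would lose the most. A technical limit is suspected but unconfirmed.

1. Tabulate distinct transcripts per gene in the unfiltered annotation, since filtering can disguise where the tail ends.
2. Label the final histogram bin "10 or possibly more" and give each set's fraction there, so readers see how many counts are uncertain.
3. Build each background from genes passing the same filters, because differential usage requires at least two isoforms.
4. Remove ten-transcript genes from all lists and backgrounds before averaging, as their counts are ambiguous. State that the means cover only genes below ten. Removal lowers them further and is not known to reduce bias.
5. Run a permutation Wilcoxon test, stratified by expression, first without those genes and then with them tied at the top. Report any disagreement, because it shows that the conclusion rests on uncertain counts.
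6. Retain these genes in the expression analyses, since the exclusion concerns only isoform counts.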